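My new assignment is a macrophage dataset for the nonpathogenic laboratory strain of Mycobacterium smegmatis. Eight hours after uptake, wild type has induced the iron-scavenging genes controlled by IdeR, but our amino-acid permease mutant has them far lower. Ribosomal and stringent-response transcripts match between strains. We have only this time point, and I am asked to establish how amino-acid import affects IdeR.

I should first establish whether the mutant can induce any gene at eight hours. Quiescent cells would miss the iron response too, and their ribosomal and stringent-response transcripts could look normal because RNA-seq measures relative abundance.

I will fit both strains with an anhydrotetracycline-inducible fluorescent reporter, check it in broth, and pulse separate macrophage wells shortly after uptake and at eight hours. I can start with 300 ng/mL for two hours, with vehicle wells setting the threshold. For each biological replicate, I will divide positive bacteria by all bacteria, counted with an independent label, and compare with time-matched wild type. Parallel plating will show whether the mutants are still alive.

An early response that disappears in viable mutants indicates quiescence. A lasting response makes IdeR or the local environment worth investigating, while dark wild type leaves the question open. I would then check whether removing IdeR repression lifts a target in broth and in macrophages, and test supplementation and complementation separately. Rescue would implicate shortage only. Until then, my summary will say just that these genes are under-expressed.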